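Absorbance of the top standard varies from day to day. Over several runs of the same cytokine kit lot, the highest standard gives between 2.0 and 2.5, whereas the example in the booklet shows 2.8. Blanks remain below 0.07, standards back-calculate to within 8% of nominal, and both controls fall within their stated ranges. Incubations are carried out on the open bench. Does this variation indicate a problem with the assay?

No, this is normal variation. The booklet curve is only an example, and your low blanks, accurate back-calculation and passing controls show that the assay is working.

The likeliest cause is bench temperature, along with small timing differences during colour development. These affect standards and samples together, so running a curve on every plate compensates for them.

For more consistent absorbances, give reagents 30 minutes to reach room temperature, keep sealed plates away from draughts and time the substrate step exactly. There is no need to develop longer to reach 2.8. Investigate only if the signal falls steadily across runs, the controls drift or the lowest standard becomes hard to distinguish from the blank.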